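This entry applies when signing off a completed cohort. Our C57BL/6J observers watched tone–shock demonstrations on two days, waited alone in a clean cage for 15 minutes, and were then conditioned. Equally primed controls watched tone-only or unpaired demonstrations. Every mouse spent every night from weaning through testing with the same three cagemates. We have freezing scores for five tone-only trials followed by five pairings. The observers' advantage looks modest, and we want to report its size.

1. Read the housing record, because living alone from a day before observation can weaken later fear acquisition. These mice kept their companions throughout, and the 15-minute wait is routine, so that concern does not apply.
2. Average each mouse's percent freezing over trials 1–6 and, separately, trials 7–10. The first paired shock comes after trial 6 is scored, so this separates socially acquired fear from direct acquisition.
3. Compare observers with both control groups as planned. Report the differences with confidence intervals, however modest, since nothing about the housing calls for a repeat.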